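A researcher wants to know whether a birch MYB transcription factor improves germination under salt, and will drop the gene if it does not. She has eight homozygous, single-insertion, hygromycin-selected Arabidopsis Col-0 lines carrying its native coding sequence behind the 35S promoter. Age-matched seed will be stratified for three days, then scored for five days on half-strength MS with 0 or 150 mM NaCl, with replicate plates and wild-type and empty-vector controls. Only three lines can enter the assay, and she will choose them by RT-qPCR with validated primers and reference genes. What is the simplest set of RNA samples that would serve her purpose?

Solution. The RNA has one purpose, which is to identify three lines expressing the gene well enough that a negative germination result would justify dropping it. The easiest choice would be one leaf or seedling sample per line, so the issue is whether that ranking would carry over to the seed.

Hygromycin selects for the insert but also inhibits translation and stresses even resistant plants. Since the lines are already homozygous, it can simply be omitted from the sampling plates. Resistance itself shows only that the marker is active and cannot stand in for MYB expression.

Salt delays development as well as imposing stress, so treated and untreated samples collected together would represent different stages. That calls for care over timing, but does an untreated sample tell her how much transcript a seed has on salt? Stress can change promoter activity and RNA stability, and all eight lines make the same message from the same promoter. A salt-induced loss could therefore strike them all together. Their order might barely change while even the best became too weak to protect the seed, and she would discard a gene that had hardly been tested. Nothing stated shows whether this will happen, so it has to be measured.

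The simplest adequate set is stratified seed from each line and wild type, on 0 and 150 mM NaCl, in three independent pools harvested at about 48 hours, within the scoring window. Using reference genes that hold steady on salt, she should choose the three strongest expressers under salt and report the fraction of untreated expression each retains. A sharp drop in one line is a reason to pick another. A drop in all of them points to the construct, and a lack of tolerance would then not justify abandoning the gene.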